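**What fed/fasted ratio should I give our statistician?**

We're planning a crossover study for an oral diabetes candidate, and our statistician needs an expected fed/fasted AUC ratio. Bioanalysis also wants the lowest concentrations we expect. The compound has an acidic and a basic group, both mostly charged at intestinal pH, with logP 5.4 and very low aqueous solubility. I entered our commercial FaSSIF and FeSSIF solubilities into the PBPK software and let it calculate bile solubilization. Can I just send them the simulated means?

What stands out is that you have a lipophilic zwitterion whose micelle:water partition coefficients come entirely from media without fatty acids. Oleic acid can reduce fasted solubility by around half for such a compound. Your fasted concentrations could therefore be too high and your AUC ratio too low. That isn't established for every zwitterion, and it matters less if fasted absorption isn't solubility-limited, but I would check before sending anything.

1. Make four media. Use taurocholate/phosphatidylcholine at 3/0.75 mM for fasted and 15/3.75 mM for fed. Make a second version of each with oleic acid/cholesterol at 0.53/0.027 mg/mL and 6.5/0.72 mg/mL respectively. Dry down the combined ethanolic stocks and take them up in phosphate buffer, using acetate at pH 5.

2. Run both fasted media at pH 6.5 and both fed media at 5, 6.5 and 7, and record where the pH ends up. Allow for fivefold shifts either way when diluting. Fed solubility may drop severalfold near pH 5 yet climb near neutrality.

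3. Put leftover capacity into oleic acid alone or more pH points. Keep bile-free blanks few, and if you can't quantify them, test sensitivity to your assumed intrinsic solubility.

4. Most importantly, fit the standard pair and the supplemented pair separately, starting from fasted pH 6.5 and fed pH 5. Use S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). S0 and Si are the neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B the bile salt molarity, and W is 55.6 M. There is no lipid term, so pooling would average away the difference.

5. Examine the residuals, fasted first, and see where the unused pH points depart from the fit.

6. Simulate both arms with each set. Send your colleagues both scenarios, with the supplemented one as the working assumption. Check it against the fasted arm later, since permeability-limited fed absorption can match either set.

7. Compare cell permeability in fasted and fed media at one pH, below saturation. If it rises with more micelles, consider letting total rather than free concentration drive absorption.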